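A groundwater microbiologist might assume that deleting known contaminants from a DNA survey leaves only residents. But contaminant lists come mainly from work on bacteria, so stray archaea, a different group of microbes, survive the filter and look native.

Chemists follow excited molecules by knocking out electrons with light. One intermediate state can go unseen, possibly because removing its electron takes more energy than the pulse provides, and the whole sequence then seems too fast.

The mechanisms differ, but each test covers only some members of a class.

**Exercise.**

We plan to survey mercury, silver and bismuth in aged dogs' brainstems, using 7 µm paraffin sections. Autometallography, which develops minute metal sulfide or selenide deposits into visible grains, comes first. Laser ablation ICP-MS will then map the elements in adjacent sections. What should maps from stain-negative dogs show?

**Solution.** A selective test is being asked to predict a total. Whatever falls outside its range will look absent, however abundant. Here the stain needs reactive inorganic deposits, while ablation measures any form, so dogs carrying metal could be declared clear.

Don't count on blank maps. In the human locus ceruleus, a brainstem nucleus, limited evidence suggests that over half of stain-negative cases map positive, usually for silver, probably because of chemical form. For dogs this is only a suspicion, so run both methods on every animal. Where both are positive, treat mapped metals as candidates, and attribute grains to silver only if potassium cyanide pretreatment abolishes them in an adjacent section.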